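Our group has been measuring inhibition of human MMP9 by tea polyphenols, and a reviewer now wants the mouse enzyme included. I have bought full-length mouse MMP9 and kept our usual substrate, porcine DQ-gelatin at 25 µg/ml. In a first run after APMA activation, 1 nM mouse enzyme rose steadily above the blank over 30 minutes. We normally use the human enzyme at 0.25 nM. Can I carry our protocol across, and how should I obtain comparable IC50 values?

Yes, you can carry it across. Transfers between these species run into trouble when the substrate is human DQ-collagen IV, on which active mouse MMP9 at 1 nM reportedly looks like a blank, though the evidence is slender. Your substrate is porcine gelatin, which both enzymes cleave, and your first run already shows turnover. Proceed with an ordinary titration.

1. Prepare the two enzymes side by side. Incubate them with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.

2. Run a short dilution series around your present concentrations. Keep 0.25 nM human and 1 nM mouse enzyme if each lies where initial rate is proportional to concentration. The fourfold difference in loading is not itself a measure of relative activity.

3. Make one dilution series of each polyphenol and split it between the species. Hold solvent concentration and preincubation time constant.

4. Include uninhibited wells for each enzyme and blanks without enzyme. Because polyphenols can interfere with fluorescence, also add them to blanks and to previously digested gelatin, and correct for any optical effect.

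5. Start the reactions with 25 µg/ml gelatin from a single lot. Read for 30 minutes at 495 nm excitation and 515 nm emission, and fit the early, straight portion of each trace.

6. Check that the uninhibited slopes stand well clear of background on every plate. Convert slopes to percent inhibition with 100 × [1 − (inhibited − blank) / (uninhibited − blank)], using each species' own control.

7. Fit inhibition against log concentration, making sure the doses span both plateaus. Repeat with independently activated enzyme and report each IC50 with a confidence interval.

Give the reviewer the two sets of values together, stating the substrate and enzyme concentrations. They can be read in the normal way, as potency against gelatin cleavage by each enzyme.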